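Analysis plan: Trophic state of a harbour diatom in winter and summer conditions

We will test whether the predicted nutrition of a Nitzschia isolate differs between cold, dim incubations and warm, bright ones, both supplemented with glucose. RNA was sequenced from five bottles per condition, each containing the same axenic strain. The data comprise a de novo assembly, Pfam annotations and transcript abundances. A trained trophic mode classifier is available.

An expression profile reflects only the transcripts assigned to the organism. In mixed seawater, assignment depends on reference matches, so database gaps can alter trophic calls and a second database is needed. These bottles hold one axenic strain, so binning is unnecessary and we will use the full assembly.

Profiles passing the model's completeness rule will be reduced to its selected features, with missing values set to zero, transformed with the training scaler and classified once. Calls will be compared between conditions alongside pathway expression and reported as predictions.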